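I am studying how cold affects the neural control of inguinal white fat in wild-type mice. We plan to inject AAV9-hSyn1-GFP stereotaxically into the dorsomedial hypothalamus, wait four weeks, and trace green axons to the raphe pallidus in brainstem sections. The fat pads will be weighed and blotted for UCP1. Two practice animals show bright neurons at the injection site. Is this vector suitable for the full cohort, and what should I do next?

Yes, keep your vector. The concern with hSyn1 in fat research arises when AAV9 is given systemically to label the peripheral axons inside the inguinal depot. There it can miss fibres containing tyrosine hydroxylase or CGRP, and EF1α is the better starting point, although findings differ among labs and need a local co-stain.

You are injecting directly into the brain and imaging axons that stay within it. The fat supplies only a weight and a protein measurement, neither of which depends on reporter expression in its nerves. The hSyn1 promoter is well established in central neurons, and a ubiquitous promoter could add unwanted glial signal at your injection site.

Proceed with the volume and coordinates from your practice animals. Set criteria for acceptable placement in advance, and map the spread in every brain against an atlas. Confirm on a few sections that green cell bodies carry a neuronal marker such as NeuN. Then image matched brainstem levels at constant settings, blind to treatment, and compare groups with one value per animal.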